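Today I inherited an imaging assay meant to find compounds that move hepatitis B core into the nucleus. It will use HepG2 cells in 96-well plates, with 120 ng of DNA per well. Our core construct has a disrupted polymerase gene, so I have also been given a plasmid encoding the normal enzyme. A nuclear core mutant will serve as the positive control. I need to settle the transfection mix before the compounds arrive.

Ordinarily I would split the DNA evenly so that every cell is complemented, but surplus polymerase tends to hold core in the cytoplasm. That works against the movement I am screening for. A strong control might still look fine while modest hits disappear.

I will therefore start below one part polymerase plasmid to five parts core. My ceiling is 120/6, or 20 ng, so I will use 15 ng plus 105 ng core plasmid. That guide comes from one construct in Huh7 cells, and I cannot assume it fits HepG2. With the control mutant fixed at 105 ng, I will try 0, 4, 8 and 15 ng polymerase, filling with empty vector, and go lower if nuclear staining fades with dose.

I also need untreated wild-type core at several doses and times, because early or weak expression could resemble a hit. Then I will fix dose, timing and antibody, and blot to see that the control expresses comparably. Hits will be retested on coded plates with and without polymerase.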